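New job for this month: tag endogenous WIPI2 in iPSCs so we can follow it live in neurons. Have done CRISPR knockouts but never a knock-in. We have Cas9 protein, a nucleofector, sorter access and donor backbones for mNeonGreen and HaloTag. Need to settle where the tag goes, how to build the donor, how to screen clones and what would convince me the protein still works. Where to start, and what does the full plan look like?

I'd put HaloTag at the N-terminus, since N-terminally tagged WIPI2B works well and bright Halo dyes suit low endogenous expression. Choose mNeonGreen if repeated labelling would be awkward. Start by checking that your neuronal isoforms share the start codon, and sequencing that region in your line.

Test three guides cutting within about 10 bases of the ATG. Build a plasmid donor with 600 to 800 bp arms, Halo without a stop codon, and a glycine/serine linker. Silently disrupt any surviving guide site.

Nucleofect roughly 800,000 cells with 100 pmol Cas9, 120 pmol sgRNA and 2 µg endotoxin-free donor, then recover with ROCK inhibitor. After a week, label with 100 nM JF646 ligand and sort against labelled parental cells, expecting a small shift. If positives are undetectable, use a floxed selection cassette.

Screen 48 to 96 clones by PCR across both junctions, using primers outside the arms. Sequence both alleles, because the untagged one often carries indels. Check donor copy number, backbone integration, karyotype and pluripotency, and bank two or three clones.

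I'd be convinced by a full-length fusion at near-parental levels, starvation-induced puncta that disappear with VPS34 inhibition, and normal LC3 flux with and without bafilomycin. Test homozygous clones, since an untagged allele can hide defects, and confirm in neurons. Allow about three months, plus differentiation.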